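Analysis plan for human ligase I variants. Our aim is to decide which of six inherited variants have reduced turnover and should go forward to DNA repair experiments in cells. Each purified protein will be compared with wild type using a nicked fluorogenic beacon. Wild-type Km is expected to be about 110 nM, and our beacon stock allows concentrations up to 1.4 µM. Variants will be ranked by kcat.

Rankings will use Michaelis–Menten fits concentrated at 10–225 nM, accepting that kcat is extrapolated. More concentrated beacon can respond late, depressing apparent turnover and potentially distorting the ranking. Because the approximate 300 nM ceiling is weakly established, we will inspect wells at 300, 600 and 1,200 nM and cut off safely below any lag or decline. We will model substrate inhibition only if early product amounts also decline on urea gels using labelled, quencher-free DNA. Variants whose Km approaches or exceeds the ceiling will be measured by gel time courses.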